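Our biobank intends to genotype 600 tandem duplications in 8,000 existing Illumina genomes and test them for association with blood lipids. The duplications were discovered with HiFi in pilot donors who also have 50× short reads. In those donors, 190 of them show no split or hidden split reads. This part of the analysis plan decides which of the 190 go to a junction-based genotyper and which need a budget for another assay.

Most tandem duplications lacking Illumina support, roughly three quarters, have distinguishable junctions, yet very few correct reads cross them. Distinctive sequence alone therefore cannot qualify a marker.

On accurate, long-read-verified pilot alleles, we will calculate the fraction of read-length breakpoint windows scoring better against the variant-edited reference than the original. We will also remap short reads and count error-free crossings, benchmarked against supported duplications.

Markers reaching 0.5 and five reads will enter genotyper testing. The rest will be budgeted for another assay, labelled uninformative (below 0.3), probably poorly sequenced (under five reads), both, or unresolved.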